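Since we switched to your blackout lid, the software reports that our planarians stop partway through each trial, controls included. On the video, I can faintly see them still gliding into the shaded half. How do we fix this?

The tracker is most likely losing the worms in the darker image and holding their last position, which reads as stopping. Overlay the track on a video: if the marker freezes at the shade boundary while the worm glides on, that confirms it.

1. Retune detection first. Make a new background image with the lid on, use a lower or adaptive threshold, and check that the tracking region covers both halves. Have lost frames reported as missing rather than as zero speed.
2. If contrast is still poor, increase exposure or gain, then lock both. Worms are slow, so five frames per second is plenty and allows longer exposures.
3. For a lasting fix, put a diffuse 850 nm infrared backlight under the arena, which planarians barely respond to. Use a camera without an infrared-blocking filter, and add an infrared-pass filter so both halves look equally bright. Avoid adding visible light, which would change the stimulus.

Check a few trials against hand scoring before resuming. Your existing videos are probably salvageable by retracking with a background made from each video, or by scoring crossing times and time in the shade by eye.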